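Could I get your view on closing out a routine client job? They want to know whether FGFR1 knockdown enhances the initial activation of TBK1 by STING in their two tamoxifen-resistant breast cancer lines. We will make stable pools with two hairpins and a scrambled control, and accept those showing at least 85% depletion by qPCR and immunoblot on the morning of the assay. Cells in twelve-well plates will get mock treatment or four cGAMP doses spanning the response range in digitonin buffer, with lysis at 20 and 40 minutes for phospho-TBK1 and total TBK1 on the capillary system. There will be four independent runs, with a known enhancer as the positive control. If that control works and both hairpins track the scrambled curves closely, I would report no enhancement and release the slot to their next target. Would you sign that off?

A flat result would mislead if something else about the knockdown pools were hiding a real enhancement. FGFR1 loss could slow growth, leaving fewer cells per well, or alter membranes enough to change digitonin delivery. Reading phospho-TBK1 against total TBK1 deals with the difference in material, and the scrambled pool shares the transduction, selection and permeabilization. A delivery deficit remains possible, but it would have to cancel the enhancement almost exactly across four doses, two times, two hairpins and two lines. I think that is unlikely, as is the same convenient cancellation by off-target effects.

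The assay could also miss an increase because the signal is saturated or sampled at the wrong moment. Your doses span the response range, so greater sensitivity should show at the lower ones, while 20 and 40 minutes suit a question about initial activation. The known enhancer differs from a stable knockdown in how it acts, but its job is to show that an increase is detectable in these runs, and it can do that. Digitonin bypasses normal cGAMP uptake, and adding cGAMP bypasses cGAS, both of which help isolate the step the client asked about.

Stable pools can regain expression, but you are checking depletion on the morning of the assay. Residual FGFR1 might still signal, and cells may adapt during selection, so the result cannot speak for complete loss or acute inhibition. Neither undermines an answer about knockdown. Later interferon output could likewise change without any difference in early TBK1 phosphorylation, but that lies outside this job.

Yes, I would sign it off as designed. If the positive control works and both hairpins closely track scrambled across the four runs, report that FGFR1 knockdown of at least 85% produced no detectable enhancement of early cGAMP-induced TBK1 phosphorylation in these two lines, and release the slot.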